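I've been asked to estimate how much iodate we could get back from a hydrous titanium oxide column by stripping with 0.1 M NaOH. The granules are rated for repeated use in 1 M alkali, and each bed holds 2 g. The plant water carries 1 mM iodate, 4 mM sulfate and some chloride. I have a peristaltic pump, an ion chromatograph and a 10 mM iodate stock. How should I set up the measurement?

The obvious fear is that the strip will destroy the granules, but they're rated for ten times that strength.

What needs more thought is that I'm free to choose how the bed gets filled, and the handiest solution is stronger and cleaner than the real one. A surface with several kinds of site can fill differently according to concentration and to what else is competing. How much comes off afterwards then describes that loading as much as the material.

If I used the stock, I might push iodate into tightly held positions that it would seldom occupy in plant water, and reject a usable sorbent for poor recovery. For titanium oxide that's only a suspicion. It comes from hydrous zirconium oxide, which keeps 12–20% of its iodate through an alkaline strip after loading from the pure 10 mM solution, yet usually keeps almost none after loading from 1 mM with sulfate. Sulfate probably blocks the tight sites there, though dilution may also matter.

So I can't assume a constant loss, either as a percentage or per gram. I'll load fresh granules with plant water at its own pH until the effluent settles at the feed concentration, summing uptake over all fractions, including any negative terms. After a brief rinse I'll strip until release is negligible, divide released by bound, and check any shortfall by measuring iodine on the solid. I'll repeat for several cycles, reporting the first separately. A second bed loaded from the stock should show whether this oxide also depends on its loading, but the plant-water bed will supply my estimate.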